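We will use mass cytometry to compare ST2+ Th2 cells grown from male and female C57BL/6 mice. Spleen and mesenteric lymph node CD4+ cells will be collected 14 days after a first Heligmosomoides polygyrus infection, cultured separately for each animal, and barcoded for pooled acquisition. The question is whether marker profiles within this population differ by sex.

Profiling requires ample ST2+ events, so cultures will receive no anti-CD3/CD28, IL-4 or anti-IFN-γ. That regimen reduces the relative and absolute abundance of ST2+ Th2 cells from primed mice, even in medium containing IL-33.

Instead, cells will spend five days in complete RPMI 1640 with 10% FBS, 25 ng/mL IL-33 and 100 U/mL human IL-2, plated at 0.5 million/mL. Should more events be required, all samples will receive TSLP together with IL-25 (25 ng/mL each), as one alone adds no yield. We will compare the sexes within live GATA3+ST2+FOXP3− events, treating each mouse as one replicate.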